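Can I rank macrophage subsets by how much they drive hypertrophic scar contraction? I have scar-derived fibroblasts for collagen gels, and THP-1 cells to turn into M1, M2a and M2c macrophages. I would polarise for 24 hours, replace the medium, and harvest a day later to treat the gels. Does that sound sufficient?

Best answer: Keep the first day's medium too. With at least one monocytic line, it produces subset differences in dermal fibroblast compaction, whereas post-washout medium shows no clear ones. Check this with your scar cells.

Compare both harvests and plain medium at 72 hours, with equal serum. Include each subset's polarising agents, incubated cell-free for 24 hours, because LPS plus IFN-γ itself alters compaction.

Use late medium if it separates the subsets. If only early medium does, beyond those controls, measure its secreted factors and test them rebuilt without the agents.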